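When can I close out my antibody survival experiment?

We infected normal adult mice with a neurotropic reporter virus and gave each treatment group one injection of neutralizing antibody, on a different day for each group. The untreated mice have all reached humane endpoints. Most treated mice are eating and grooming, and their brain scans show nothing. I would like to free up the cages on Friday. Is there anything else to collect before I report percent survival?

Best answer: Keep those mice for months. One dose may only postpone disease, even with a normal immune system, so Friday's count could greatly overstate survival. Virus can keep replicating at the inoculation site while the brain looks clear, then rebound two to three weeks after dosing. Passing that window does not settle matters, because deaths can come more than two months after infection.

Continue imaging each mouse's inoculation site, spine and brain. New or rising brain signal can precede illness by days. At the end, test apparent cures by quantitative RT-PCR, since scans miss low burdens. If you can, add treated mice lacking adaptive immunity. Similar rebound timing in those and your normal mice would suggest that host control has failed.

Report long-term survival separately for each injection day. Expect earlier treatment to do better, but test that, since there is slight evidence of an exception. Results are mixed between labs, so let the extended follow-up tell you whether relapse occurs with your virus, antibody and dose.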